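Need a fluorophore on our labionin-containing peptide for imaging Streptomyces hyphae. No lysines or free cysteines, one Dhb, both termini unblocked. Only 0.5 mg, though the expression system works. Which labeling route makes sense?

Label the N-terminus with an NHS ester dye, since it's your only primary amine. Alexa Fluor 647 avoids most Streptomyces autofluorescence, while a small neutral dye such as BODIPY FL is better if charge might disturb binding or uptake, at the cost of more background.

Pilot with 25 to 50 µg at about 0.5 to 1 mM in 100 mM phosphate or bicarbonate, pH 8, adding DMSO as needed for solubility. Avoid Tris and ammonium salts. Add three to five equivalents of dye from fresh, dry DMSO and leave for two hours at room temperature in the dark. Check by LC-MS, add more dye if needed, then scale to about 200 µg and purify by HPLC, using low-binding tubes throughout.

If the N-terminus is hindered or needed for activity, consider a thiol dye, though it can give diastereomers. Dhb is usually slow, but one directly after the central labionin residue can be activated, possibly by ring distortion. Test yours first: treat 10 µM peptide with 10 mM mercaptoethanol at pH 8 and 37 °C, and look for substantial +78 Da adduct by five hours.

Otherwise, express a variant with a lysine at the C-terminus or another tolerant position outside the rings, and confirm that it's fully modified. An added cysteine could interfere with cyclization. I'd skip carboxyl coupling, which also hits Asp and Glu.

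Before trusting the localization, check that the conjugate retains activity, and image unstained hyphae and quenched free dye at identical settings. Start around 1 µM and wash before imaging.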